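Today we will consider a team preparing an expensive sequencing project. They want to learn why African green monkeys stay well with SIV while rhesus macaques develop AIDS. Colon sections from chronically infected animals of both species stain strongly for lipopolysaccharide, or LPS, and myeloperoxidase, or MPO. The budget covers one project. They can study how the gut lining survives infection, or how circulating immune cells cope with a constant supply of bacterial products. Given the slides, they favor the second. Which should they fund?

Their choice assumes that similar staining means similar leakage. But think about where each species starts. A healthy rhesus has little LPS in its colonic lamina propria and virtually no MPO-positive cells. A healthy green monkey can already resemble a chronically infected rhesus on both stains, although its lining is whole and hardly any LPS reaches its peripheral nodes. The team could spend its budget studying an exposure that never happens.

So the first and most important job is to obtain uninfected tissue from each species and establish a baseline for each site. The infected rhesus serve as positive controls. Second, photograph nine to twelve fields per animal at 200×, divide the LPS-core or MPO-positive area by tissue area, multiply by a hundred, and average. Ask whether infection shifts that value beyond ordinary variation within the species.

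Third, look for actual breaks. Stain claudin-3, trace three or four stitched stretches at 100×, and express damaged length as a percentage of total length. Fourth, add an antibody against E. coli, which usually gives sparse staining in green monkeys even where LPS is plentiful. Fifth, look for both microbial markers in a distant node, such as the axillary. Sixth, check plasma LPS, soluble CD14 and intestinal fatty acid-binding protein, ideally before and after infection in each animal.

What should you expect? In rhesus, staining rises, the lining breaks and bacterial products spread. In green monkeys, LPS stays level, MPO rises only briefly around days four to six, and the lining holds. If the team confirms this, it should fund the gut project.

They do need to confirm it, because our knowledge comes from a narrow population, and diet, microbiota or staining batch may contribute. Perhaps green monkey phagocytes hold LPS locally and tolerate it, but that explanation remains untested.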